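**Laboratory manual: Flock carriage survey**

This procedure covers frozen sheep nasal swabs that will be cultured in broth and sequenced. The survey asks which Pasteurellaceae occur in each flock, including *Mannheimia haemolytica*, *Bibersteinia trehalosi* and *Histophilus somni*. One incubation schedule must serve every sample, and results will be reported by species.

1. **Pilot three or four known positives per target and one negative.** A total 16S endpoint may come too soon. In at least some dry-frozen calf nasopharyngeal swabs, *H. somni* DNA peaks around 14 h, well after the total levels at 10 h. Sheep need their own curves.
2. **Place each briefly thawed head in 14 mL brain heart infusion with 1% glucose.** Stir briskly at 35°C under a breathable cover. These conditions can enrich *H. somni* from calves despite its fussiness in pure culture.
3. **Take 1 mL pellets at 0, 8, 10, 12, 14 and 16 h.** These times bracket the calf peak and supply a baseline.
4. **Plot qPCR copies per mL by species and swab.** Mixing negatives into the curves can bury an increase.
5. **Withhold negative calls for any species that fails to rise in its positives.** The broth may be missing it. Fresh swabs or supplemented broth in 5% CO₂ may help.
6. **Fix the schedule.** Once the targets rise, process every flock at the hour when they are highest together.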